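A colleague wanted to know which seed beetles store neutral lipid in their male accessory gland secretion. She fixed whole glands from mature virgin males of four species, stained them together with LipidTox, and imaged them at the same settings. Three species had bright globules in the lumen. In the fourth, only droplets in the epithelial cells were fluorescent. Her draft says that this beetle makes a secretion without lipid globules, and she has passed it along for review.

The natural first move is to stain more males beside a species that works. That would leave the main doubt untouched. Dye has to cross the gland wall, which can exclude it in one species while admitting it in close relatives. Every additional male would bring the same barrier, and the bright species would vouch only for the reagents and microscope. Even her glowing epithelial droplets show only that dye got as far as the wall.

For now, the fourth beetle should be listed as unknown. I would ask for the following work.

1. Inspect the lumen by bright-field and differential interference contrast (DIC), preferably including living glands. Crowded, unstained globules hint at excluded dye, although appearance cannot identify lipid.
2. Most importantly, let the dye touch the secretion. Fix more glands from mature virgins for 20 minutes in 4% paraformaldehyde, puncture the epithelium, and stain for an hour with LipidTox at 1:50 in PBS. Check in transmitted light that the contents remain, and image beside the hole. Do not substitute detergent or solvent, which can extract lipid.
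3. Puncture a positive species alongside to show that its globules survive the handling.
4. Repeat with LysoTracker Deep Red at 1:100 for an hour. This chemically different dye is not lipid-specific, but checks for a failure peculiar to LipidTox. These are starting conditions from flies, so confirm that it labels the globules in a positive beetle.

If luminal structures now stain for neutral lipid, she should score them present. If exposed contents stay negative with both dyes and DIC shows nothing like the other beetles' globules, she can report no detectable neutral lipid structures. Conflicting results remain unknown.

The draft should give the intact, opened, DIC and second-dye findings, describe any other material separately, and acknowledge that polar or finely dispersed lipid could still be there.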